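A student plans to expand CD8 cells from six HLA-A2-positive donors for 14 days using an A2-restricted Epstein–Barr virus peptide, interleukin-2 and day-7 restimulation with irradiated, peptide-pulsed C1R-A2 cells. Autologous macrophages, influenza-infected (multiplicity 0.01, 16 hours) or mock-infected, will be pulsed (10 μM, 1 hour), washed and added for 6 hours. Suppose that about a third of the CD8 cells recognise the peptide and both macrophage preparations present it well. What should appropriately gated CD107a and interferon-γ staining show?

These T cells have spent two weeks in interleukin-2 and have been restimulated with an allogeneic line, so one might wonder whether they will degranulate and make cytokine regardless of peptide. For that to obscure the result, background would have to approach the size of a response involving a third of the culture.

That is unlikely. Surface CD107a and interferon-γ production depend largely on recent receptor engagement, and both subside well within the seven days since restimulation. Any cells expanded against C1R alloantigens will generally not find those targets on autologous macrophages. Washing removes free peptide, and a short peptide does not itself make macrophages broadly stimulatory. Influenza-specific memory cells or infection-induced cytokines could add a little signal in the infected wells, but those cells were not selectively expanded, and the infectious dose is low. Background should be roughly a few percent at most.

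After gating on live, single CD3-positive CD8 cells, the student should therefore see a distinct responding population, roughly 20–35% of the gate, since not every specific cell responds within six hours. Most responders should be positive for both CD107a and interferon-γ, with some positive for only one, while the remaining cells stay largely negative. Donors will vary, but within each donor, infected and mock-infected macrophages should elicit similarly strong, peptide-specific responses because both present the peptide well.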